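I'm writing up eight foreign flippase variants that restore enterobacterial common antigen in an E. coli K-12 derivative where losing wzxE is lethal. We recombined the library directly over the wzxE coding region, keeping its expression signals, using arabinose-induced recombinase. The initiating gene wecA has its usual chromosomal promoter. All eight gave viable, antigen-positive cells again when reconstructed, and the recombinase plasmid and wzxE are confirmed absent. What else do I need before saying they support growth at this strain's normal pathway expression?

Most people would report the reconstructed strains as successful replacements, and you should too. A further transfer test matters when hits were selected with the initiating enzyme under inducible control, because weak flippases can pass there and fail at native expression, however normal the control's yield looks. Your arabinose drove only the recombinase. WecA kept its own regulation, and each variant already sits at native dosage. Make the growth claim for all eight, and show antigen per cell mass, colony size and cell shape beside the parent's.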